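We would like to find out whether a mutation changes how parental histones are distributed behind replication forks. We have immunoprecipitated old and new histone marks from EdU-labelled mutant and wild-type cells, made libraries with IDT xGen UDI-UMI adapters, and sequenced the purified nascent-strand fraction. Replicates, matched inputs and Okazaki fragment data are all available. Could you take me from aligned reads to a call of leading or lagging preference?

Set the sign of your score first: for these libraries, use (R − F)/(R + F). F is signal from fragments with read 1 on the forward genomic strand, and R is its reverse counterpart. Adapter geometry would suggest the opposite subtraction, but xGen UDI-UMI SCAR-seq libraries are reported to sequence the complement of nascent DNA. Ignoring that gives an effect of the correct size on the wrong strand.

Then work through the following steps.

1. Inspect the pipeline. Establish which mate it counts and whether it exchanges strands, so that the correction happens exactly once.
2. Include a known control, using the same adapters and code. H4K20me2 leans strongly towards leading in MCM2-2A cells and moderately towards lagging in cells lacking POLE4.
3. Compute each strand's counts per million in 1 kb windows, then average over 30 neighbours per side. These settings and the cutoff below are starting points from mouse stem cells.
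4. Subtract the matching input strand by strand, raising negative results to zero.
5. Remove windows where neither strand reaches 0.3 counts per million.
6. Calculate the score and average it around initiation zones from your Okazaki data. Negative on the left and positive on the right means leading preference, and the converse means lagging.
7. Look at the control before the mutant. If it is mirrored, fix the orientation for the whole batch.

Please do not skip the control. The inversion comes from a methods note citing the manufacturer, with no side-by-side adapter test. Consistent replicates, a balanced wild type and opposing old and new marks would all look reassuring with the sign reversed. Comparing your uncharacterised mutant with fork direction cannot settle it either.

Finally, the score describes relative occupancy. To learn whether a change involves histone loss, measure parental marks on nascent chromatin by spike-in-normalised ChOR-seq.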